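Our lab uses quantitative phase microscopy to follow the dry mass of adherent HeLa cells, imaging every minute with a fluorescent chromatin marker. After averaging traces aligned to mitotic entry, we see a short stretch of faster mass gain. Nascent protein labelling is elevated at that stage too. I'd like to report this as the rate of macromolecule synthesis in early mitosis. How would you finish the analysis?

Dry mass includes small solutes as well as macromolecules, so an optical measurement can also pick up material entering during mitotic swelling. Normal gain over a few minutes is so small that a few tenths of a percent of cell mass can distort the slope. Elevated labelling cannot tell you whether this happened.

Image matched dishes containing vehicle or EIPA, which inhibits sodium–proton exchange. Try 10 µM from one to four hours before mitosis through division. Measure volume independently to confirm suppressed swelling, and make sure G2 growth is maintained. Use your chromatin marker for timing.

Calculate slope divided by mean mass for the opening 15 minutes of mitosis and the closing 30 of G2, then compare their ratio between treatments. In parallel, give ten-minute O-propargyl-puromycin pulses to test whether EIPA changes prophase translation relative to G2.

Only if translation is unaffected should you use the inhibited rate as your proxy for net synthesis and call the difference swelling-associated. The evidence is limited and comes from weighed suspension cells, so your adherent cells may behave differently.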